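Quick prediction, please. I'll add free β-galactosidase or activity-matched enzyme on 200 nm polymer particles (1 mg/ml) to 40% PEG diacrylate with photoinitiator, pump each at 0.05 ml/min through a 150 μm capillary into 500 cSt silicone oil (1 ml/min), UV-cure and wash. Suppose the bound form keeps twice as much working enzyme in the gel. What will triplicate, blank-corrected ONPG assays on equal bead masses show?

Let's ask what could stop twice the working enzyme from giving twice the rate. We need the two sets of beads to be physically comparable, and we need ONPG to reach the enzyme inside them.

First, could the nanoparticles thicken the precursor and give us larger beads? At 1 mg/ml, they occupy roughly 0.1% of the volume. Einstein's relation for dilute suspensions multiplies that by 2.5, giving a viscosity increase of about 0.25%. Even several times that would be trivial. Droplet size is set mainly by the capillary, interfacial tension and drag from the much more viscous oil, and we use the same geometry and flows for both formulations. The particles are also 750 times smaller than the bore, so we have little reason to expect different bead sizes.

Second, could the beads consume ONPG faster than it diffuses in? That would compress the difference, towards about 1.4-fold for strong diffusion limitation. We don't have the exact loading, so let's make a rough estimate with one working unit per millilitre of gel, a radius of 100 μm and a diffusion coefficient of 10⁻¹⁰ m²/s. The centre of a bead then sits about 0.3 mM below the surrounding solution. With the usual few millimolar ONPG, that changes the rate very little. We would need substantially larger beads or heavier loading to lose much of the difference, and comparing intact with crushed beads would reveal it.

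So we expect the nanoparticle formulation to give about twice the blank-corrected ONPG hydrolysis rate of the free-enzyme formulation per equal bead mass. We should take the linear slope after any brief diffusion lag, keep the suspensions mixed, and drain both sets of beads in the same way before weighing.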